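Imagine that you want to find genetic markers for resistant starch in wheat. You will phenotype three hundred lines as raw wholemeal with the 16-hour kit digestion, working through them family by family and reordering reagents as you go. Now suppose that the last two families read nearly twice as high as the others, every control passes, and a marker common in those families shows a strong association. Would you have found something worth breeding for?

You might have found a marker for the day you opened a new bottle. With raw wheat wholemeal, switching the lot of pancreatic α-amylase can by itself double measured resistant starch. And those reassuring controls? They can sit still throughout, as can purified high-amylose bread wheat starch.

Follow that into the genetics. You measured relatives together, so any allele common in the last families also travels with the last enzyme lot. Where family and lot coincide completely, your statistical model cannot separate them.

So first match every reading to its amylase lot. If the lot changed, take each kind of wholemeal you are comparing, from early and late families, and run it in triplicate with both lots, alongside a kit control. Change nothing else. You may pool the phenotypes only if the lots agree on those flours as well as on the control.

Otherwise, reserve one lot and reassay the lines with the families shuffled across runs and a reference wholemeal in each. Repeat the association analysis on those values, and choose your markers from that.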